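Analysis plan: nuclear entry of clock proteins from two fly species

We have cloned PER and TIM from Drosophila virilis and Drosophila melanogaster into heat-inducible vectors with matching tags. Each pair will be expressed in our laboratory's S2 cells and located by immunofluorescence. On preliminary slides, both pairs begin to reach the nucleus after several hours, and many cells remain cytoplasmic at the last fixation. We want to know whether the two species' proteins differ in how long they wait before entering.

We will first run the melanogaster pair with either full-length importin α1 or empty vector, and immunoblot our cells for endogenous importin α1. Earlier or more complete entry with the supplement will indicate limiting import capacity. This importin binds TIM, which carries PER, and some S2 sublines appear to have too little. Expressing only PER and TIM could therefore make both species look alike because they share a bottleneck.

Unless the pilot shows efficient unaided entry, each transfection will contain inducible PER, inducible TIM and a fixed amount of constitutively expressed importin α1. We will keep matched unsupplemented wells, since excess importin might conceal a small difference. The construct must retain its importin-β-binding domain, without which it binds TIM tightly but imports poorly.

Three controls will receive importin. PER alone should stay cytoplasmic, TIM alone should stain uniformly in up to half of cells, and PER with TIM mutated in its nuclear localization signal should leave both proteins outside the nucleus. If supplementation proves unnecessary, we will confirm dependence by importin α1 knockdown, which should exclude PER and TIM while CLOCK stays nuclear.

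About two days after transfection, we will heat-shock at 37°C for 30 minutes and fix at 0, 1, 2, 3, 4, 6 and 8 hours. The early points matter because supplemented entry may start before two hours. A blinded scorer will classify at least 100 cells per condition as nuclear, uniform or cytoplasmic. We will compare onset and plateau within one subline.

If importin shortens the lag, we will report that import capacity contributes to it, without excluding a regulated timing step. Evidence for subline shortages is thin and concerns melanogaster proteins, so the paired virilis wells will test whether it carries over. Extra importin does not appear to alter period in flies, and any claim about either species' clock will require pacemaker neurons.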